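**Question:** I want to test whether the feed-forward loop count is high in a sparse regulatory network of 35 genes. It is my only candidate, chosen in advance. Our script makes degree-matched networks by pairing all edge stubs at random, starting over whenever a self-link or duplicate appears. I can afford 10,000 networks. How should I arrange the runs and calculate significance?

**Best answer:** Multiple testing is no concern with one prespecified candidate. Relying on a single batch might be, because samples that inherit each other's state can agree too closely. With edge switching, each network is a modification of the last, so even 10,000 can understate the spread and give significance that changes drastically on rerunning.

That requires something to carry over between networks. Your script builds each from nothing and discards invalid attempts whole, which gives exact, independent draws. Four batches would simply be one larger batch. You have also specified the count, so there is no ambiguity with the loop's share of all subgraphs.

Do one run of 10,000. Find the number b with at least as many loops as your network, and report p = (b + 1)/10,001, together with the sampling method and the observed count divided by the random mean.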